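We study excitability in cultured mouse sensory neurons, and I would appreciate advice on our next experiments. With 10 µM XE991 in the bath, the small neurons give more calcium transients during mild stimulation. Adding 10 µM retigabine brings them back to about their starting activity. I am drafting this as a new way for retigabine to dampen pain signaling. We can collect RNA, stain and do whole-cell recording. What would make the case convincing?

This pattern can develop when a blocker removes enough potassium current to excite a cell while leaving plenty for an opener to amplify. Channels containing Kv7.5 keep something like half their current in 10 µM XE991, and retigabine can take them above where they began. With Kv7.4, little is left and little returns. Before claiming a new mechanism, find out how thoroughly your neurons were blocked.

First, quantify Kv7 transcripts by PCR, ideally in the small neurons themselves. Stain to confirm the proteins, but do not treat a brighter antibody as evidence of a more abundant subunit.

Second, work out the expected spared fraction, u = 1/(1 + concentration/IC50). Allow 1–5 µM as the IC50 for Kv7.1–7.4 and roughly 60 µM for Kv7.5. Trust an actual inhibition measurement over this calculation, which can exaggerate the Kv7.5 remainder.

Third, scale u by the fold increase retigabine produces near firing threshold. If you get close to one or more, expect reversal through Kv7. Expect little if sensitive subunits such as Kv7.2 and Kv7.3 dominate, and none from retigabine-insensitive Kv7.1.

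Fourth, and most important, voltage clamp the neurons through vehicle (Iv), XE991 (Ix) and XE991 with retigabine (Ir). The ratio (Ir − Ix)/(Iv − Ix) reaches one when all the lost current is regained. Cells transfected with Kv7.4 make a useful well-blocked comparator. For a resistant one, you may have to pair Kv7.5 with Kv7.3 to get adequate expression.

Fifth, combine current clamp with imaging while raising XE991. If spared channels are responsible, retigabine will repolarize the neurons as firing stops, and will lose effectiveness as block deepens. Continued silencing after demonstrably near-complete block would support another target, perhaps calcium channels.

Results on this differ among groups, and behavior of transfected heteromers at −20 mV may not carry over to neurons, so let your recordings decide. Both mechanisms could also operate together.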